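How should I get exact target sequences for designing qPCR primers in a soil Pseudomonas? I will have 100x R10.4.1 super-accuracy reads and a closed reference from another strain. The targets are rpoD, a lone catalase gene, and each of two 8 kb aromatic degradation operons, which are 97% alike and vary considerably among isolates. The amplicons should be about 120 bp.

The awkward targets are those that resemble each other while departing from the template you would read them against. An aligner puts each read where it fits best, and in such regions that may be the sibling locus. Two sources then get pooled, leaving a real difference with too little support to be reported.

If you simply applied Clair3's calls to the reference, your operons could retain reference bases that your isolate lacks. A primer ending on one might amplify poorly, which you would mistake for low expression.

Even at full depth, an uncalled stretch of a variant-dense repeat is not known to match the reference, and correct calls nearby don't vouch for it. Assemble the reads de novo, and count those that cross each operon into unique sequence on both sides. Examine their base counts, which should be nearly uniform within each copy. As a cross-check, run Medaka against the reference with the matching basecaller model. Limited evidence suggests it finds SNPs here that most callers drop. Design the primers from the two separately supported sequences, avoiding any position that stays mixed.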